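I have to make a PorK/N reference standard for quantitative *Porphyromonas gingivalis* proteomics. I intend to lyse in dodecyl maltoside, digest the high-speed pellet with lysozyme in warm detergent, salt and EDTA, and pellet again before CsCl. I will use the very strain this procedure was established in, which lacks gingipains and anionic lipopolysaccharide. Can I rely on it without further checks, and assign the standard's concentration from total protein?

Yes, I can rely on it to give a fraction dominated by PorK and PorN. That is established for this strain, as is the swamping by OmpA-like proteins under the needle-complex protocol, where lysozyme comes before lysis. I have no need to compare the two myself.

I do need to keep the sequence whole. The first 142,000 × g pellet gets 0.5 mg/mL lysozyme for 15 min at 37 °C, in 50 mM Tris pH 7.5, 1% dodecyl maltoside, 500 mM NaCl, 5 mM EDTA and protease inhibitors. It then gets another 40 min at 142,000 × g before the gradient.

Assigning a concentration is a separate matter. Minor proteins and some aggregation are expected, and PorN may be partly degraded, so total protein would overstate the intact target. Gel position cannot certify the bands either, as some OmpA-like proteins run near 40 and 60 kDa. I will run the purification as planned, confirm the bands by mass spectrometry, and calibrate each subunit against quantified isotope-labelled peptides.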